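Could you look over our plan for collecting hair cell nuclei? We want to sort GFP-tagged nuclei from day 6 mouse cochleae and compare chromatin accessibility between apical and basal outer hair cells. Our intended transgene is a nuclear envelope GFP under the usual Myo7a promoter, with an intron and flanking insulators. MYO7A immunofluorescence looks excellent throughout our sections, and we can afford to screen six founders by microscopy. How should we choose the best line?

Change the promoter before you make any founders. The usual fragment surrounds the first exon and reports the canonical isoform alone. You would collect plenty of inner hair cell nuclei, some faint apical outer hair cell nuclei and almost none from basal outer hair cells. Your regional comparison could then largely reflect a difference in cell type.

Your sections hide this because the antibody detects several forms of MYO7A. The canonical form supplies roughly half of the protein in apical outer hair cells and little or none in basal ones. An intron, insulators and more founders are unlikely to overcome that biology, and the gradient persists in older animals.

Here is what I would do.

1. Write down the requirement, which is sortable outer hair cell nuclei from both ends of the cochlea on day 6.
2. For any driver you consider, inspect the gene's transcription starts, establish which one the fragment contains, and rely on its own reporter pattern. The remaining MYO7A probably starts about 10 kb downstream, but that region is unproven as a promoter.
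3. Assemble CAG, a loxP-flanked stop cassette, your nuclear tag and polyA, in that order. Breed to an early driver such as Atoh1-Cre or Gfi1-Cre.
4. Allow time for the tag to accumulate. Myo15-Cre only begins around day 4, and prestin drivers also switch on after birth, so either could leave nuclei too dim.
5. Prepare day 6 whole mounts from each line and counterstain for MYO6, which stays level along the cochlea. Capture the apex, middle and base using one set of acquisition settings.
6. Tabulate the proportion tagged and GFP divided by MYO6, keeping inner and outer hair cells apart. Choose a line with high, comparable outer hair cell labeling at both ends.

These drivers are suggestions from ordinary practice, and I cannot rank them for you. Check for labeling outside hair cells, and remember that both also mark inner hair cells, which you will need to separate, for example by single-nucleus profiling.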